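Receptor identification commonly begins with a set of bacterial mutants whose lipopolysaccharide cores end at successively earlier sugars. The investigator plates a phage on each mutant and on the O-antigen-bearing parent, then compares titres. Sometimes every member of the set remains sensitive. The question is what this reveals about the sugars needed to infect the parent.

Such a result cannot exclude even a strict core requirement. Cutting the main chain also removes O-antigen and may expose a protein receptor unavailable on the parent. The frequency of this effect is unknown, so each phage needs checking.

The essential test removes a core side branch while preserving O-antigen. In Salmonella Typhimurium, delete waaB; other cores need their own branch genes. Verify a parental O-antigen ladder on a silver-stained gel, and complement the deletion. Include a waaL mutant as a rough control with a complete core.

Express titres relative to the parent for smooth mutants and to the rough control for truncations. Because plaques can form despite poor attachment, also measure adsorption on sensitive and resistant strains alike. Starting with 0.01 phage per cell for 20 minutes, calculate 1 − (supernatant titre / cell-free control titre).

When the smooth branch mutant is resistant and complementation restores infection, the parental route requires that sugar. When it is sensitive, that sugar is dispensable, but the role of the main chain remains undecided.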